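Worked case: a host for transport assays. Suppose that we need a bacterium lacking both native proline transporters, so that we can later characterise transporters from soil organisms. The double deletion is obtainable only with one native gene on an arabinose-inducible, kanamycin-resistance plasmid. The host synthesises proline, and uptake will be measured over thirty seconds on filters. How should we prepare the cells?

Proline starvation need not concern us, since the host makes its own. More consequential is the aid carried over from construction. Such aids are easily presumed indispensable, yet failure to isolate a strain shows only that one procedure did not yield it. The reason may never emerge. Meanwhile, a retained aid can go on supplying the very function that was meant to disappear.

In this host, an uninduced plasmid could make enough native transporter to raise background uptake and obscure a weak foreign one. A plasmid-free host may be viable, although the precedent is slender and each gene pair needs testing.

Attempt curing before depletion. Freeze a reference stock and passage several cultures in rich medium without kanamycin or arabinose, diluting 1:1,000 daily. Screen colonies at each passage and save the first that are kanamycin-sensitive. Verify the deletions and plasmid loss by PCR, including primers within the supplied gene. Sequence the parent and the strains before and after curing. For any additional mutation, check whether restoring the gene impairs growth and whether disrupting it alone changes uptake. If the null is healthy and needs no suppressor, measure its background uptake beside plasmid-free controls, without antibiotic or inducer.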